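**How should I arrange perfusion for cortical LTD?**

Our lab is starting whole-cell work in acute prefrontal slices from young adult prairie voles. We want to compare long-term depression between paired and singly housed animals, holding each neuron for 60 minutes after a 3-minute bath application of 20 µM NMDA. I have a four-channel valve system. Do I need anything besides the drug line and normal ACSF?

Add a primed line of 100 µM APV and run it for 5 minutes the moment NMDA delivery finishes, before going back to ACSF. Make that ACSF with 1.3 mM Mg²⁺ plus 1 mM ascorbate.

If you merely wash, some cells may depolarize and never come back, likely because agonist trapped in the slice keeps acting. Your housing comparison would then involve only survivors. APV shuts those receptors down after LTD has been triggered. The recipe is borrowed from mouse hippocampus, so test whether your vole neurons both repolarize and show depression.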